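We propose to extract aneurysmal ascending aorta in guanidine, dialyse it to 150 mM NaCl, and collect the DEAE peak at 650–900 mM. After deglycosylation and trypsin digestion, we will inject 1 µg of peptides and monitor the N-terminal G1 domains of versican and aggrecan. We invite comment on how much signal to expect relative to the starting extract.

Reviewer's comment: You measure only what one collection step delivers. When part of a target lacks the property that such a step needs, that part goes uncounted. Washing out fibre-damaged lungs, for instance, can yield modest immune cell counts despite severe injury, possibly because congested regions hold their cells back.

Your column selects for glycosaminoglycan chains. Proteolysis in this tissue leaves much G1 without them, so it elutes before your peak.

Expect less G1 signal than in the extract. Proteoglycans overall gain only about threefold in aneurysmal aorta, and for G1 the loss outweighs the enrichment. The C-terminal G3 domain tends to rise, so protein totals can hide both changes. Please measure G1 in unfractionated extract and report the domains separately.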